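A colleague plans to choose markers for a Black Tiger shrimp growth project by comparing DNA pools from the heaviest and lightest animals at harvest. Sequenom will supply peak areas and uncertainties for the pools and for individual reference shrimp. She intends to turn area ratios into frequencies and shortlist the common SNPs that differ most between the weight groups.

Subtract each peak's uncertainty from its area, then calibrate against all three genotype means before ranking markers. Subtraction can markedly narrow homozygote clusters while hardly shifting heterozygotes. For references and pools, zero any negative results and compute p = atan2(adjusted B, adjusted A)/(π/2) in radians.

Homozygotes can still average far from 0 and 1, compressing frequency differences more at some SNPs than others. Correcting with heterozygotes alone cannot undo that. Map the AA, AB and BB means to 0, 0.5 and 1, interpolate each pool, clamp at the ends, and build the shortlist from those differences.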